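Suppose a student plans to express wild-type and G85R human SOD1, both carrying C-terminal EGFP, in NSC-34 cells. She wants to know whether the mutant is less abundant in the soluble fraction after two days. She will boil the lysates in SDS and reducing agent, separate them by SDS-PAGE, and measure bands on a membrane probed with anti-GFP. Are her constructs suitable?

**1. Under what circumstances does the cells' own SOD1 interfere with measuring this fusion?**

It interferes when soluble NSC-34 lysates are run on 7.5% Tris-glycine native gels and stained for activity. Mouse SOD1 and human SOD1-EGFP lie too close together for accurate densitometry, and both produce clearing. Host activity can therefore be mistaken for fusion activity, which is why a tdTomato fusion is chosen for that assay.

**2. Which feature of her plan determines whether this matters?**

She is reading a denaturing blot with an antibody against GFP. Mouse SOD1 has no GFP tag, so the antibody does not detect it, wherever it migrates. Enzyme activity plays no part in her signal, and changing the tag would gain her nothing.

**3. How should she make the comparison?**

She should load equal amounts of soluble protein, keep exposures within the linear range, and normalize each full-length fusion band to total protein in its lane. She should compare mutant with wild type across independent transfections, using the EGFP constructs as planned.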